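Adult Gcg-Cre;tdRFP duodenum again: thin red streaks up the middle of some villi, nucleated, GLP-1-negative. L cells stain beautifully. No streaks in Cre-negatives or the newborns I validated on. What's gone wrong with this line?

Probably nothing has changed in the line. BAC Gcg-Cre also labels GLP-1-negative mesenchymal cells in villus cores, and those streaks sound like smooth muscle cells or myofibroblasts alongside the lacteal. The reporter permanently records any past Cre expression, so the cells needn't contain GLP-1 now. Their origin is uncertain, but they appear over the first few weeks after birth, so they would escape your newborn check.

I'd stain for vimentin and αSMA alongside GLP-1, since either marker alone may miss some, and take confocal stacks. Thick sections of around 100 µm make the streaks much easier to follow. Score the lamina propria separately across many villi, as labelling is clustered.

- Overlap with αSMA or vimentin in the core supports mesenchyme. Position matters, because some L cells also express vimentin. Adding desmin and PDGFRα helps separate smooth muscle from fibroblasts.
- For αSMA-negative streaks, CD31 or LYVE1 would suggest vessel or lacteal endothelium, and CD45 would indicate immune cells.
- If still unidentified, try S100B for glia.

Clean Cre-negatives already argue against autofluorescence and reporter leak. To check for drift, compare adults from different breeders, or archived adult tissue if you have it.

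For imaging or sorting L cells, carry on, but gate on EpCAM as well as RFP. For knockouts or activating alleles, check target expression and recombination in separated epithelium and stroma, particularly for growth-control genes, since these cells may overgrow into polyps. Confirm key phenotypes with Villin-Cre or a validated inducible knock-in Gcg driver, and do future validation at your experimental age.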